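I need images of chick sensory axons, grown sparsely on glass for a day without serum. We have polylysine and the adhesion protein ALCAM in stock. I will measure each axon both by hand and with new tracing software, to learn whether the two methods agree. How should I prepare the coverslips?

Whenever cells can make an equivalent of what you give them, your addition's contribution may be hidden. Here, glass alone can sustain axons, apparently through proteins released by the cells. This isn't seen consistently across labs, and would need checking if you were relating growth to ALCAM density, which calls for oriented protein on spaced anchors with polyethylene glycol between them.

But that background misleads only when you attribute growth to the coating. You are measuring the same axon twice, so whatever made it grow is common to both measurements. Coat with polylysine as usual, adding ALCAM if you wish. Image a range of lengths, trace them without seeing the software's answers, and plot each pair's difference against its mean.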